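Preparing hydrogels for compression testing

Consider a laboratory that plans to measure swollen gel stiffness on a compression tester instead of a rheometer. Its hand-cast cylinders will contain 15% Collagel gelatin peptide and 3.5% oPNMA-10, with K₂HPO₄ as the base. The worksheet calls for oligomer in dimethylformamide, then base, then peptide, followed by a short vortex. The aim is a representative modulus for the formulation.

Cylinders made in that order will be softer than the formulation allows, whichever instrument measures them. Combine the aqueous peptide and phosphate first, using 160 µL of 37.5% (w/v) peptide and 40 µL of 0.87 M K₂HPO₄. The mixture turns white with precipitate. Mix it thoroughly for at least 30 s, and proceed only once it is clear. Gels made this way are about as stiff as those made with the organic base N-methylpiperidin-3-ol. Finish each specimen by adding 200 µL of 7% (w/v) oligomer in dimethylformamide and shaking for 5 s.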